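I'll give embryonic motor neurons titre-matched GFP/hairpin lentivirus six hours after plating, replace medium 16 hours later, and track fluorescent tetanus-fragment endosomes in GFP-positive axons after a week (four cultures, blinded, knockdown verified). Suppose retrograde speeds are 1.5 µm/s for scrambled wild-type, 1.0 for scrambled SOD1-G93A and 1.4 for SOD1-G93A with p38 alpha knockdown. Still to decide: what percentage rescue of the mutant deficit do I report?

I need the deficit and the recovery to be measured against comparable baselines. The deficit is scrambled wild type minus scrambled mutant, 1.5 − 1.0 = 0.5 µm/s. Knockdown recovers 1.4 − 1.0 = 0.4 µm/s of that.

My first thought is whether the virus distorts the comparison. Freshly plated motor neurons are fragile, and transduction could activate stress signalling, including p38 itself. However, all three groups receive matched virus, GFP, a hairpin and the same medium change, and imaging comes about six days after the inoculum is removed. Only GFP-positive axons are tracked, so untransduced neurons do not dilute the effect. To undermine the calculation, viral stress would have to create or obscure much of the genotype gap. A wild-type speed of 1.5 µm/s is consistent with healthy transport, and the mutant shows the expected slowing, so I see little reason to suspect that.

I also wonder whether p38 alpha knockdown would accelerate endosomes in any neuron. If it added a similar 0.4 µm/s in wild type, I would interpret it as a general enhancement that compensates for the defect. A wild-type knockdown arm would be needed to claim that the effect is specific to the mutant. It would not change how much of the gap to control speed has been closed, which is the question here.

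I would report 80% rescue of the mutant deficit, calculated as (1.4 − 1.0)/(1.5 − 1.0), with the three speeds and an interval derived from the four cultures. My wording would be: “p38 alpha knockdown increased retrograde endosome speed in SOD1-G93A motor neurons from 1.0 to 1.4 µm/s, reversing about 80% of the deficit relative to scrambled wild-type controls.”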